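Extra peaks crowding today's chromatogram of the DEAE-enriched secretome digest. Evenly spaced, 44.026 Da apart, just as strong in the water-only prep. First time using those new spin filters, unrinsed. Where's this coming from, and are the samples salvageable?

That spacing is polyethylene glycol or a related surfactant, most likely from the unrinsed spin filters. Equal intensity in the water-only prep rules out the secretome itself. The samples are probably salvageable, but another C18 cleanup won't do it, because PEG elutes alongside peptides.

1. Pause the queue and wash the trap and column with high organic until solvent blanks are clean.
2. Confirm the source by running unfiltered water, then water through a rinsed filter, then water through an unrinsed one. If all three contain PEG, check the solvents, tubes and carryover.
3. Rescue one aliquot first. If the glycosaminoglycan chains are still intact, rebind to DEAE, wash thoroughly with low-salt buffer, then elute and desalt. Neutral PEG passes straight through.
4. For already trimmed glycopeptides, use a strong anion exchange tip, loading in low salt at about pH 8. For ordinary peptides, use strong cation exchange at pH 2 to 3, although this can lose acidic glycopeptides. Keep every flow-through until you've checked recovery.
5. Next time, spin water through the filters three times, followed by buffer, and keep the membranes wet. Return to the old type if the blank stays dirty.

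Confident identifications from today are still usable, but rerun before trusting quantities or absences, because PEG suppresses ionisation and takes up MS/MS time.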